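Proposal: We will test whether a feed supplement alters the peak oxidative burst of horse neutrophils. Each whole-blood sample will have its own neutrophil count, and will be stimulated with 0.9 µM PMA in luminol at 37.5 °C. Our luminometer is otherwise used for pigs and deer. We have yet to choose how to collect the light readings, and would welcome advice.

Review: The obvious worry, that the supplement might change cell numbers, is met by dividing each reading by the count you already plan.

I am more concerned that the nearest ready-made settings belong to other species. A cutoff suited to quick responders records only the beginning of a slow response, and reports that as its full size. Reactive bone ceramics illustrate this, since they can appear harmless to red cells at one hour yet destroy many by the next day. Here, a pig or deer schedule would be the one-hour test. It would understate the burst, and could make a shift in speed look like a change in strength.

For reasons not yet understood, horse blood under your conditions reaches its maximum near 55 minutes, compared with the 10–15 reported for those animals. Please specify readings every 5 minutes for a minimum of 90 minutes. Try a few supplemented and unsupplemented horses first, and lengthen the recording if their highest values come at its end.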